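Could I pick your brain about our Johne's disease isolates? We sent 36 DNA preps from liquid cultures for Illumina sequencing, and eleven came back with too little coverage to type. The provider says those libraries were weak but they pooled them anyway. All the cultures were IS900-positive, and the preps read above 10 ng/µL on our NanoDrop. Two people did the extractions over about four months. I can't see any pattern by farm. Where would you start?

I'd start by measuring all 36 preps with a dsDNA Qubit assay, because the failures probably held too little DNA. NanoDrop is unreliable near 10 ng/µL and also counts RNA and medium carryover, while multicopy IS900 is detectable in very sparse cultures.

If the eleven read low, re-extract from larger, well-washed pellets with bead beating. If they read well, suspect inhibitors, especially from egg yolk medium, and bead-clean before repeating the libraries. Sort the results by operator, date and culture age to spot a change in technique.

Also ask the provider for read counts and the percentage mapping to MAP. Few reads that map well may only need topping up, whereas poor mapping suggests foreign DNA and calls for subculture on solid medium with mycobactin J. Agree a minimum library concentration before they pool again.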